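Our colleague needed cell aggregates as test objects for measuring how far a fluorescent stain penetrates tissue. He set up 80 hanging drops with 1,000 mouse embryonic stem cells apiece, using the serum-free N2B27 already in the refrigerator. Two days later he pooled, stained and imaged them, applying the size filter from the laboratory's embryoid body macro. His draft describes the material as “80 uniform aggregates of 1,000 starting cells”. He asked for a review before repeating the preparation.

The description needs changing because it treats each drop as one aggregate. In N2B27, drops seeded at this level typically contain multiple aggregates of assorted sizes by day two. A single body is the norm in serum/LIF drops and in round-bottomed wells of N2B27, but he used neither. His objects were probably more numerous, smaller and less alike than stated, and the filter may have concealed this. That matters because stain reaches the centre of a small object sooner.

For this purpose, the best repair is to change vessel. He should count the suspension and seed non-adherent, round-bottomed 96-well plates, adjusting cell number to obtain the diameter he needs. At 48 hours he should verify that every well has one aggregate, then keep them apart so that they cannot fuse.

If he keeps the drops, the repeat should run as follows.

1. Photograph about ten drops just before collection and average their aggregate counts to obtain k. This is essential, since the evidence for this behaviour is sparse and gives no dependable number.
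2. Predict the harvest as 80 × k × the fraction recovered.
3. Replace “1,000 starting cells” with an average of no more than 1,000/k. As a geometric guide, four equal spheres would each be 63% as wide as one made from the same cells, although his will be uneven.
4. Use the photographs to select magnification, number of fields and a new debris threshold. Removing small aggregates would exaggerate both mean size and consistency.
5. Present the count for each photographed drop and all measured diameters.
6. Compare the pooled total with the prediction. A large deficit points to handling loss, fusion or overfiltering, even when the total is close to 80.

He can remeasure the existing images with a lower threshold, but they cannot reveal what each drop originally held.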